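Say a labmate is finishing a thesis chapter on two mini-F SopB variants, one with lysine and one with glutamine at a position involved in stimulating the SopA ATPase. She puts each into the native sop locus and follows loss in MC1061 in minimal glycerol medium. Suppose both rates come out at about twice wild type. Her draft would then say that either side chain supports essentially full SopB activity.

Her rates would be valid for natural plasmid stability, but they would not support that sentence. SopB variants that stimulate SopA poorly give just such mild results in cis. With sopAB expressed from a separate plasmid at about tenfold the native level, they raise loss hundreds of times and separate according to their biochemical defects.

She should clone both operons and wild type, with their Shine-Dalgarno sequences, behind the lac promoter on a pSC101 vector. Each goes into MC1061, which lacks LacI, together with a mini-F carrying sopC but neither sopAB nor functional ccdB. After pregrowth with both antibiotics, she should drop mini-F selection and grow at 37°C in M9 containing 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine. Plating timed samples on LB and replica-plating gives loss per generation. She needs three or more assays, wild-type, partition-free and cis controls, and a SopA blot.

The chapter should say that mini-F tolerates both substitutions, and base the comparison of lysine with glutamine on the trans rates.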